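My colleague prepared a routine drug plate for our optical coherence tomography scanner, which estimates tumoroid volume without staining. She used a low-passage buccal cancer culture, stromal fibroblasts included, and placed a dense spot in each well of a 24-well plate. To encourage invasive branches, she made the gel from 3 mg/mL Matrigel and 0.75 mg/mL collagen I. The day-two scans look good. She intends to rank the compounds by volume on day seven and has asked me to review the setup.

Good early scans do not show that this gel will last. Fibroblasts packed into a spot tug on collagen, typically wrecking the matrix after roughly five days, and the scanner could register that compaction as tumour regression. I would replate in collagen-free Matrigel at 4 mg/mL. Branching should come from a 1:1 blend of fibroblast-conditioned medium and fully supplemented Endothelial Cell Growth Medium 2. The approach has had little testing, so she should scan untreated wells through day seven and confirm that the gel holds its shape in this format before ranking anything.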